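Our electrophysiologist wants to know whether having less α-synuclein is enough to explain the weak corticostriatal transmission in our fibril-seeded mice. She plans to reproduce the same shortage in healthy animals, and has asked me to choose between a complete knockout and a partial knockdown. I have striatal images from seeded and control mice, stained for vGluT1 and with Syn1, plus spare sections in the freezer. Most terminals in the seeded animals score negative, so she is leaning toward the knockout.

A quick vote for the knockout could have her removing all the protein to imitate terminals that still hold much of it. Syn1 recognizes residues 91–99, which border the fibril core and may be buried by aggregation. Moderate dimming can also carry many terminals below a cutoff. Discarding pSer129-positive terminals would not exclude masking in the rest.

Above all, I need a second measurement from a distant epitope before I name a target.

1. I will pair Syn1 with Syn9027, against residues 130–140, and check both on knockout tissue if we have any.
2. From every mouse I will stain two adjacent series, each with vGluT1 and one antibody, which avoids cross-detection. A third series gets pSer129 to confirm pathology without competing at the C-terminus.
3. I will segment on vGluT1 only and record background-subtracted intensity and terminal density. Missing terminals could weaken transmission too.
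4. Each antibody gets a threshold from its own negative control, fixed across groups. Controls should give similar positive fractions with both, or I will suspect unequal sensitivity. I will then shift the thresholds to see how stable the counts are.
5. I will average by mouse and report, per antibody, the positive fraction and the intensity loss, 100 × (1 − seeded mean / control mean).

Her target should come from the two intensity estimates, which are likely to agree better than the counts. If both fall but most terminals keep C-terminal signal, I will recommend a partial knockdown covering both values and label the extra Syn1 loss as possible masking. A knockout fits only if both signals nearly vanish.

The evidence for masking is thin, affinity may contribute, and truncation can remove the C-terminal site. If she needs to match the soluble pool specifically, we will need biochemical fractionation.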